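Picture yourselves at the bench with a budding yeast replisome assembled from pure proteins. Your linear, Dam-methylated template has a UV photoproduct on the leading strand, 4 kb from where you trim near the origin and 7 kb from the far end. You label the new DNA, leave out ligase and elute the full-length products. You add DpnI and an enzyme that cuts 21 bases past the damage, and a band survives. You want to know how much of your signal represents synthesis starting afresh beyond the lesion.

It's tempting to measure that band and go home, since a re-priming gap would protect the site. But lagging-strand daughters can survive a cut that close as well. Would cutting far downstream settle it? No, because both kinds of daughter are double-stranded there.

What helps is that re-priming gaps can run past 85 bases. So build in two more unique sites, near 50 and 85. Digest with the nearest enzyme, then the nearest two, then all three, always including DpnI. Run a native gel, turn it, and run a denaturing dimension.

Now look at what falls out of the surviving band. Real restart gives you a 4 kb stalled strand and another of 7 kb minus the gap. Pieces a few hundred bases long are Okazaki fragments from your contaminant. Use the shortest window that loses those and keeps the pair, and check that the pair disappears without damage or without origin firing.

Remember that these distances are qualitative guidance from one system. You also sacrifice shorter gaps, so your answer is a minimum.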